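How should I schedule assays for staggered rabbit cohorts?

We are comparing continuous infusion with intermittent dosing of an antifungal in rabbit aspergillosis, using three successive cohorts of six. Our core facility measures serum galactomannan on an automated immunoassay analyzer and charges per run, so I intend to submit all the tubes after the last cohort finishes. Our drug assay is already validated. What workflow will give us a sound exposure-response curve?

Best answer: A single final run saves money and helps blinding, but it tells you too late whether a rabbit was positive before infection. Some are strongly positive and stay that way. They resemble nonresponders, baseline subtraction is unreliable near saturation, and dropping them afterward can gut a small group. Pay for early runs in every cohort.

1. Arrange reserves. With a failure fraction p, expect to screen N/(1 − p) to enroll N. If a third failed, your 18 would take 27 on average, or 32 for about 90% assurance. The frequency and cause are uncertain and screening has not been formally tested, so let your first cohort guide purchases.

2. Assay during acclimatization, before catheter placement. Fix a cutoff beforehand, starting from 0.5 and checking it against uninfected rabbits on your analyzer. Rebleed positives and replace those that persist.

3. Assay again within a day before inoculation. Above all, do not randomize or inoculate until you have read the results. If positives appear, test feed, bedding, fluids, and antibiotics.

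4. Collect serum before the first dose, every one to two days, and at euthanasia. These tubes can wait for your blinded batch. Never exclude a rabbit for turning positive after inoculation.

5. If a baseline-positive rabbit gets dosed, drop its galactomannan data but retain its drug concentrations. Decide blind to treatment and report exclusions by group.

6. Estimate individual exposure, final index, and area under the index curve with a linked pharmacokinetic-pharmacodynamic model. Fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), where E0 is untreated response, Emax maximal reduction, X exposure, X50 half-maximal exposure, and H slope. Choose X by dose fractionation, and benchmark against a licensed drug at human exposures.

7. Verify that controls start low and rise, compare flat, high profiles with baselines and lung findings, and refit with excluded animals restored to show their influence.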